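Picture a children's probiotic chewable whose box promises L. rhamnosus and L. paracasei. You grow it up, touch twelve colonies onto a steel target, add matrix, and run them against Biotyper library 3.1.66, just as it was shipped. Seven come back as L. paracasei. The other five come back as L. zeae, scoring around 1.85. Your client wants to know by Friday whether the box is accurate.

Who would tell the client that L. rhamnosus is missing? It has thirteen reference spectra, you say, so surely the machine would have seen it. Perhaps you'd add that those five must be L. casei, the next of kin, which has only one.

In fact, you have probably grown L. rhamnosus five times. A species can be well represented in a library and still match a neighbor. When you see a supplement, a direct smear, this library, and L. zeae between 1.7 and 2.0, test for L. rhamnosus first.

Choose primers known not to amplify L. zeae or L. casei. Run both of those and L. paracasei as negative controls, with authentic L. rhamnosus as your positive. Then back up any positive with an independent assay, such as 16S sequencing.

Should you distrust the seven L. paracasei calls too? No, that name is generally dependable here. Read the name together with the score. And because experience with this pattern is limited, let it choose your first test, and let the results write Friday's report.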